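A test adjusted to whatever responds best can report a weaker response as no response at all.

In the fruit fly intestine, the usual Notch reporter marks cells with intense signalling. Stem cells signal too, but so faintly that they appear inactive until a more sensitive reporter is used.

In mouse brain, a dilute driver vector switches on a fluorescent label in hippocampal neurons. That dilution can leave cerebellar Purkinje cells unlit, probably because their switching threshold differs. They need a mixture richer in driver.

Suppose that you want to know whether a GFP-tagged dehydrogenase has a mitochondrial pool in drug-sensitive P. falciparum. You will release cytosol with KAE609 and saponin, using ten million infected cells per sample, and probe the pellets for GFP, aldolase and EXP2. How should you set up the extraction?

The control and the target are different proteins, so a strength that satisfies one may leave the other below threshold. Aldolase resembles the readily labelled cells. A dehydrogenase that is harder to release would resemble the dark ones, and could be credited with a mitochondrial pool it lacks.

Cytosolic proteins do leak unequally, for unknown reasons, and aldolase loss at 100 nM cannot vouch for the rest. As with the neurons, and unlike the fly gut, the remedy is a stronger input.

1. Use synchronized 30–34 h trophozoites in normal-sodium medium.
2. Verify that the saponin lot gives drug-dependent aldolase release. If aldolase stays, check stage and lot before increasing the dose.
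3. Give vehicle, 100 nM or 1 µM KAE609 for 2 h, then add saponin directly to 0.05%.
4. Interpret retention at 1 µM, normalized to EXP2 and vehicle, and confirm its location by imaging with a mitochondrial marker.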